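Things that coincide on one measuring scale get credited to whichever was expected. I have just read two examples.

On blots, an antibody against glutamate chains detects both tubulin and an unidentified protein running between its two forms. Mutants of the enzyme TTLL11 that modify tubulin poorly still modify this neighbour, and so look active.

In plasma sorted by size, a palmitate-linked oligonucleotide travels where albumin does, suggesting that albumin carries it. Yet the peak can survive albumin's absence, possibly through similarly sized carriers. In both cases, position gets mistaken for identity.

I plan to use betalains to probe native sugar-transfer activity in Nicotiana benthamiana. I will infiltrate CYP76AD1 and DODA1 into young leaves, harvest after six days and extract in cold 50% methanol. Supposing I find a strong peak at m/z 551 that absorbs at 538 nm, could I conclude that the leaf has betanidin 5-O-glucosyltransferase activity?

Those readings would be my band position, and betanin, the 5-O-glucoside, my tubulin or albumin. Its 6-O isomer, gomphrenin I, gives both readings too, so I could credit the leaf with the wrong activity.

Indeed, the limited evidence makes gomphrenin I the main betacyanin to expect here, probably formed by a host enzyme favouring position 6. I will resolve authentic betanin and gomphrenin I on C18, compare retention times, and add each separately to my extract. Only a match to betanin would support sugar transfer at position 5.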